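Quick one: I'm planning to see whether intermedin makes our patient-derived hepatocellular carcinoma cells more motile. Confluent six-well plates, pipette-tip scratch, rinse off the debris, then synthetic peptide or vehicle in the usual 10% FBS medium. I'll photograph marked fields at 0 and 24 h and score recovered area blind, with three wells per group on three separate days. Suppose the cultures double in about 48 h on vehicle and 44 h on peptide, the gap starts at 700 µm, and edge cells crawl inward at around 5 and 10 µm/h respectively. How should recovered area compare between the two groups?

Recovered area should be about twice as large with peptide. Two edges advancing for 24 h cover roughly 240 µm on vehicle and 480 µm on intermedin, or about 34% and 69% of the gap. Neither closes, so your endpoint should capture the difference.

With 10% FBS, I did consider whether faster division could pass for movement. However, those doubling times give 1.41-fold and 1.46-fold growth over the day, so the peptide wells gain only about 3% more cells, and probably less at confluence. That is far too little to explain twice the closure. Run it as planned, and read a difference of that size as increased motility.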